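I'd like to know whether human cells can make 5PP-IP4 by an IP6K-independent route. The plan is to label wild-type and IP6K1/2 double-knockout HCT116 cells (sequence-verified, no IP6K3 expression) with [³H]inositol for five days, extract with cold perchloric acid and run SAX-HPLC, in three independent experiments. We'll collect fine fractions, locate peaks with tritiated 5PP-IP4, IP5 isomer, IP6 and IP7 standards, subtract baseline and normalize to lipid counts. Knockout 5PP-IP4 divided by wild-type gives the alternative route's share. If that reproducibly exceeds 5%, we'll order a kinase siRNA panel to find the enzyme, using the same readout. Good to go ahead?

With IP6K1 and IP6K2 disrupted and IP6K3 unexpressed, leftover IP6K activity is an unlikely source of signal. Five days of labelling should approach equilibrium, and lipid normalization handles differences in cell material. Fine fractions and the standards help separate a small peak from its abundant IP5 and IP6 neighbours.

But what would counts at the 5PP-IP4 position actually be? The standard shows where 5PP-IP4 elutes, without showing that nothing else elutes there. Other PP-IP4 isomers have the same number of phosphates and very similar charge, and SAX may not resolve them. None is among the standards. The knockout retains PPIP5Ks, which pyrophosphorylate the 1-position, so 1PP-IP4 is one plausible contributor.

Would replication or the screen expose that mistake? A co-eluting isomer would recur in all three experiments and could exceed 5% of an already small peak. Knocking down its kinase would then lower the same signal, producing a convincing hit for the wrong molecule. This is a risk rather than a known contaminant, but it goes directly to the claim being tested.

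The ratio also cannot give the route's share. It compares pools set by both synthesis and breakdown, and deleting IP6Ks may alter precursor supply and competition for phosphatases. Even authentic residual product would show that the route exists without measuring its contribution in wild-type cells.

Go ahead with the labelling, reporting the ratio as relative abundance, but make the siRNA order depend on identifying the knockout peak. Collect and desalt it, then treat it with a phosphatase selective for the 5-pyrophosphate, such as yeast Siw14, under conditions shown to digest 5PP-IP4 while sparing the other PP-IP4 isomers and IP6. If the portion converted to the expected IP5 reproducibly exceeds 5% of its wild-type counterpart, order the panel. If the peak resists while added authentic standard is digested, do not screen on it.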